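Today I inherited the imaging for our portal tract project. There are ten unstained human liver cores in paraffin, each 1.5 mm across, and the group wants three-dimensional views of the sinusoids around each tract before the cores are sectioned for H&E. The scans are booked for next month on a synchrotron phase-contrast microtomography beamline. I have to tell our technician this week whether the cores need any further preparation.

Reprocessing these cores would risk distorting them needlessly. Liver in wax can lack contrast on laboratory scanners, whose flux and coherence are low. There, if a careful paraffin pilot failed, I would freeze-dry fixed tissue and accept shrinkage to about 30% of its volume.

Our booking is at a synchrotron, whose bright, coherent beam suits unstained paraffin. I'll leave the cores embedded, scan them, reconstruct with phase retrieval and section as usual. Results vary among facilities, so I'll confirm that sinusoids are traceable in the first reconstruction before running the rest.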